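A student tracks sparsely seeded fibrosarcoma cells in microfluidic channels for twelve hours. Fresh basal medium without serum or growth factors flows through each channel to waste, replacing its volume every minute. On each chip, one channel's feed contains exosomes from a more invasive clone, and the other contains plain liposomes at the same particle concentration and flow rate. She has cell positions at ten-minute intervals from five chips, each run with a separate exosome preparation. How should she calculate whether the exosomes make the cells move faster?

Begin with what determines a cell's speed. Write it as v = f(s + g + x), where s is the stimulus from the recipients' own released exosomes, g is that from growth factors in the medium, and x is that from the added exosomes. This is only a sketch, but it captures the idea that speed cannot rise indefinitely. Adding exosomes measures f(s + g + x) − f(s + g).

In a static well of rich medium, s + g may already put cells on the plateau of f, so active exosomes produce no difference. There, one would lower s with a non-toxic dose of GW4869 and ask whether donor exosomes restore movement.

In these channels, however, unsupplemented medium passes once over sparse cells and is replaced every minute. It supplies no growth factors and carries released vesicles away before they build up in the fluid. The contrast is therefore approximately f(x) − f(0), and the ordinary comparison of two channels answers her question. The calculation follows from how the positions were recorded.

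1. Successive positions give the distance covered in each interval, √(Δx² + Δy²), with x and y here denoting coordinates. Sum these distances and divide by the time tracked to obtain each cell's speed.

2. Cells in a channel share one feed, so average their speeds into one value. Apply the same rules for excluding dying or dividing cells to both channels.

3. Channels on a chip share a day and a cell batch, so take the paired difference, d = exosome mean − liposome mean. Matching the flow gives both the same shear.

4. Chips are the independent repeats. Calculate the mean and standard deviation, SD, of the five differences. With four degrees of freedom, the 95% confidence interval is the mean ± 2.78 × SD/√5.

An interval wholly above zero supports faster movement with the donor preparation. A narrow interval around zero means it has little effect at this dose over twelve hours.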